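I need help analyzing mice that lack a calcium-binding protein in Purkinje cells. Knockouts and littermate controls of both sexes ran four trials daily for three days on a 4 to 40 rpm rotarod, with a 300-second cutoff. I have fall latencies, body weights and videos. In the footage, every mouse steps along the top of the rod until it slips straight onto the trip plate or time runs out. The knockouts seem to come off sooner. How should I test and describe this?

A hasty analysis would count each mouse's twelve trials as independent observations and overstate your certainty. Latency to fall itself is the right endpoint here.

That endpoint becomes ambiguous when mice grip the rod and ride around with it. The clock then includes time spent hanging on, so a difference in clinging can pass for a difference in coordination. In that situation you would score the first rotation, the fall and the number of rotations. Your videos show mice stepping until they drop, so walking time and total time coincide, and rescoring would add nothing.

Go ahead with the standard analysis.

1. Make one row per trial, giving mouse, genotype, sex, weight, day, trial and latency. Mark trials that lasted the full 300 seconds.
2. Plot each animal's latencies across trials, together with the group means.
3. Fit a repeated-measures or mixed model with genotype, sex, trial and their interactions, using mouse as the subject. Report the genotype difference in seconds with its confidence interval.
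4. Look at how often mice reached the cutoff. A crowded ceiling compresses differences, so if that happened often, add a session with a faster ramp, such as 8 to 80 rpm.
5. Compare body weights. If the genotypes differ, show the estimate with and without adjustment for weight.
6. Assess learning separately, from improvement across trials. A group that starts lower and improves just as much performs worse without necessarily learning worse.

If the analysis confirms shorter latencies and weight does not account for them, report that the knockouts lose pace with the rod earlier, consistent with impaired coordination. State in the methods that no passive rotations occurred, so readers know what your latencies represent.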